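Dear colleague,

A test timed for quick performers cannot tell slowness from inability. Enzymes that burst bacteria show this well. The normal enzyme clears a cloudy suspension promptly, while a weakened variant may do little for an hour and then clear it rapidly. Stop recording when the normal one finishes, and you declare a working enzyme dead. Now to your proposal.

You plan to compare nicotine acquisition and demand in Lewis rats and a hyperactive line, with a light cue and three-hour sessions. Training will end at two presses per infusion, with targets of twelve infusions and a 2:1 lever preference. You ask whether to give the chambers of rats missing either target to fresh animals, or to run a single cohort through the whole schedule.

The first option ends observation on a date that suits early learners, so later learners can never correct their record. Lever preference is your clearing suspension, and replacement could make the slower strain seem less able to acquire. The match is imperfect, because escalation changes price as well as allowing time. Rats with substantial intake sometimes discriminate only then, probably because careless pressing no longer earns enough.

Take the second option, with rules fixed beforehand. Run saline rats of each strain alongside, and let the upper 95% confidence limit of their mean infusions replace twelve, averaging over three sessions. Rats below it are non-acquirers. Rats above it enter escalation even without a preference, and become late acquirers if they reach 2:1 over your chosen window. Include their demand data, and report acquisition both with and without them.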